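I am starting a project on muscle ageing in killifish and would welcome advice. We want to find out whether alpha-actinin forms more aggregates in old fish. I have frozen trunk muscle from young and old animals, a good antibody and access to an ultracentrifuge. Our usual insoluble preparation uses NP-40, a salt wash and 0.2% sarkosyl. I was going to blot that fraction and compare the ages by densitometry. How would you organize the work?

The priority is to obtain a pellet that has lost its actin but still holds aggregates. Alpha-actinin normally binds F-actin, which your washes are likely to leave behind. If old muscle loses some of this abundant bound protein, your band could weaken even as aggregates accumulate.

Try the following on spare muscle, alongside material containing a known aggregate. Work at 0–4 °C in 50 mM HEPES, pH 7.5, and always keep the pellet.

1. Lyse a 10% homogenate in 0.5% Triton X-100. Spin for 20 minutes at 20,000 × g, resuspend and repeat.
2. Give it two washes in 1.6 M sucrose with 0.5% Triton. From this step onward, spin for 45 minutes at 130,000 × g.
3. Leave it for 16 hours in 1 M NaCl with 40 units/mL DNase I, 20 mM magnesium chloride and 30 mM calcium chloride. Spin, then wash without the enzyme.
4. Wash twice with 0.5% sarkosyl.
5. Dissolve the residue in 8 M urea with 1% SDS.

Strengthen the washes if actin is detectable, and ease them if the known aggregate vanishes. You need both checks, because your usual preparation would probably retain the aggregate too. Simply adding more sarkosyl to it may not be enough.

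Next, blot homogenate, mild pellet and stringent pellet from every fish, and judge aggregation from the last. If those bands are too faint to measure, have someone unaware of age score them as present or absent, then compare proportions. Check whether positive fish have weaker mild bands, overall and within each age. With unchanged totals, that would fit a shift into aggregates without proving it.

The evidence for this reversal comes from one brain protein, with actin binding as the inferred cause, so your muscle pilot is essential. Expect harsh washing to cost you some real aggregates too.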